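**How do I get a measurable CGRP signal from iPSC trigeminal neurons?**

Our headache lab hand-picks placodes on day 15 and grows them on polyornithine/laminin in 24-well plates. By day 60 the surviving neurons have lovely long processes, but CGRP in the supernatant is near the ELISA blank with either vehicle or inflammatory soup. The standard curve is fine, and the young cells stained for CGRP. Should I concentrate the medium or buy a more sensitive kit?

**Best answer**

Replate your next batch whole, including the flat cells you currently leave behind. They seem to keep the neurons peptidergic. Without them, early CGRP fades and the neurons become non-peptidergic, which better detection cannot fix. You can check your present batch by staining for persistent RUNX1 and RET without CGRP.

Around day 15, use Accutase to turn the full dish into a single-cell suspension. Put 200,000 cells/cm² onto Matrigel, or 380,000 cells for a 1.9 cm² well. Feed with medium containing N2, B27 without vitamin A, BDNF (20 ng/mL), ascorbic acid (0.2 mM) and forskolin (2 µM). Matrigel and forskolin together should also improve survival. Don't substitute rat astrocytes for the flat cells, as they bring back basal secretion without the soup response.

From day 55, look for a severalfold rise over vehicle after 24 hours of soup. Keep forskolin identical in both, because it stimulates release itself. This hasn't been widely replicated, so try a small plate with your line first.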